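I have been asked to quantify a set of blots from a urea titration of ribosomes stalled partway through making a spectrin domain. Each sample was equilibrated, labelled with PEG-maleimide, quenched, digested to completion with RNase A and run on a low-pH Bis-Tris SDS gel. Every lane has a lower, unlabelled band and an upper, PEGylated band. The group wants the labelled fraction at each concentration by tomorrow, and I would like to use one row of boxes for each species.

Could the bands sit at different heights across the series? That can happen when the chain still carries its tRNA, because peptidyl-tRNA can run faster on these gels after incubation at intermediate urea concentrations, despite the SDS. But these samples were digested with RNase A before loading, which removes the tRNA and the shift with it. I am measuring free chains, so level rows of boxes are appropriate. I will draw them as planned, subtract background and calculate labelled/(labelled + unlabelled) for each lane, using an exposure within the linear range.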